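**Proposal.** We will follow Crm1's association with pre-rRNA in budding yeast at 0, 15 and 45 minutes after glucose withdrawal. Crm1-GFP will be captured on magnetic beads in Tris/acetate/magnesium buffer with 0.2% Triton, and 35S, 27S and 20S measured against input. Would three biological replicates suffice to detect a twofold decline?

**Review.** Replication depends on whether a temporary association survives purification. Extraction removes weakly attached material first, and repeats merely reproduce the loss. In Toxoplasma staining, even mild detergent, if present throughout, can erase a protein from the rim of older cysts.

Here cargo could vanish from your baseline, leaving no decline to measure. The proposed buffer serves assembly factors well but can reduce all Crm1-bound pre-rRNAs, 35S included, to background. The reason is unknown.

Please adopt this entire recipe, which recovers all three RNAs without supplementary Ran: 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, plus protease and RNase inhibitors. Its support is qualitative, so pilot it on fed cells against an untagged strain, and choose the replicate number from that variance.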